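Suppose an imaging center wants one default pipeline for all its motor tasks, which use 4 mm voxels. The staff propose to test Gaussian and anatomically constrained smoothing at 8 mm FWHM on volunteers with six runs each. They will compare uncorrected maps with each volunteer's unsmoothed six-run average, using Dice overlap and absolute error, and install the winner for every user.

**1. What could this test miss?**

It could miss that the winner makes maps worse. Scored this way, constrained smoothing beats a Gaussian at 6–12 mm, and no smoothing beats both. The staff should include unsmoothed data and try 3, 6, 9 and 12 mm. They should also exclude the scored run from the average, as its presence perhaps favors less smoothing.

**2. Would a constrained win show that anatomy helps?**

It would not be enough. At the same FWHM, that smoother averages fewer voxels, and this may supply some of the win. The staff should smooth white noise both ways on a volunteer's grid and compare gray-matter variance. If the constrained result is noisier, they should narrow the Gaussian to match it and rescore on held-out runs.

**3. Which default should be installed?**

A lead that survives matching can be credited to anatomy, and justifies constrained smoothing at a width that also beats unsmoothed data. Otherwise, the center should install the narrower Gaussian or no smoothing, whichever gives better overlap and error.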